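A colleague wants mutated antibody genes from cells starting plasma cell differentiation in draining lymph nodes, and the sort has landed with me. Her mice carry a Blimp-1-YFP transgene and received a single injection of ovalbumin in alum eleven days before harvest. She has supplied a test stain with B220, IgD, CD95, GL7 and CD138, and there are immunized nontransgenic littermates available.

I shouldn't make GL7 an entry requirement. In spleen, mutated cells seem to lose it as Blimp-1 goes up, and among GL7-low cells it is reporter brightness that separates the mutated from the mostly germline. That pattern has thin support and comes from a different reporter, tissue and antigen, so here I must test it.

I'll start with B220-positive, IgD-low, CD95-positive cells and plot GL7 against YFP, setting the threshold on littermate germinal center cells. CD138 should help locate the bright range. My provisional keepers are GL7-positive dim, GL7-positive bright, and GL7-low or negative bright. My provisional rejects are GL7-negative dim cells and B220-intermediate, CD138-positive plasma cells.

I'll sequence a few cells from all five, since testing only keepers cannot expose a missed population. Follicular B cells give background error, and YFP-negative germinal center cells give the mutated reference. Using in-frame sequences without stops and bases of quality 30 or higher, mutation load is 100 times germline mismatches divided by bases assessed. Fractions where most cells beat background go into her main sort.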